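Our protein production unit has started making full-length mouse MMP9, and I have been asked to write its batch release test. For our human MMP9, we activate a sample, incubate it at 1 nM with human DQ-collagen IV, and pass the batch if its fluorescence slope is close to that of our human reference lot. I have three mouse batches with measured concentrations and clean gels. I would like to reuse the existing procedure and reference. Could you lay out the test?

The detail that stands out is that a mouse enzyme would be judged on human collagen IV. At 1 nM, your human reference should give its usual rise, but active mouse MMP9 is expected to stay with the blank. You could reject every good batch. Base release on gelatin, which both enzymes cleave.

1. Record the species of enzyme and substrate on the test sheet, and validate each pairing separately.
2. Activate the batches and reference with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.
3. Follow cleavage of 25 µg/ml porcine DQ-gelatin for 30 minutes alongside enzyme-free blanks. Begin at 1 nM for mouse and 0.25 nM for human. Alternatively, use 20 µM of a sensitive quenched peptide with about 0.15 nM mouse or 0.06 nM human enzyme. These starting points do not define an activity ratio.
4. Run a dilution series and keep the range where initial rate is proportional to concentration.
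5. Report (sample slope − blank slope) / enzyme concentration. Retain an active mouse lot as the future batch reference, since the two species need not give equal values.
6. During validation, test both species at 1 nM on 25 µg/ml collagen IV for three hours at 37°C, exciting at 495 nm and reading at 515 nm. Support for the mouse negative is slim, so confirm it yourself.
7. Interpret the controls together. If the human reference cleaves that collagen lot and a mouse batch cleaves gelatin, a flat mouse collagen trace is no reason for rejection. If the batch also fails on gelatin, examine its activation and quality.

On the certificate, name the substrate and conditions. Avoid claiming that mouse MMP9 cannot digest collagen IV in general. The mechanism is unknown, and this test says nothing about mouse collagen IV, higher enzyme concentrations, or living tissue.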